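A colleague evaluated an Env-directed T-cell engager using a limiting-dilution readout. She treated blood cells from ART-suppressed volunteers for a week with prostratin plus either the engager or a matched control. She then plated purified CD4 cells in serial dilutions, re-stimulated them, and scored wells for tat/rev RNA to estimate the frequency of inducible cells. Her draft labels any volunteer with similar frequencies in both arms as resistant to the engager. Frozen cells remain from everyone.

The label "resistant" goes beyond this design. Prostratin pretreatment alone may reduce how many cells respond again, leaving the engager little to remove. Counting positive wells still depends on that second response.

She should repeat each volunteer's assay with replicate vehicle and prostratin-only arms alongside. Using a preset rule, she should flag anyone whose prostratin-to-vehicle ratio falls below one by more than assay variation. Their null engager results are inconclusive. Evidence for this masking is limited, so she should retain everyone and show both combined and grouped results.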